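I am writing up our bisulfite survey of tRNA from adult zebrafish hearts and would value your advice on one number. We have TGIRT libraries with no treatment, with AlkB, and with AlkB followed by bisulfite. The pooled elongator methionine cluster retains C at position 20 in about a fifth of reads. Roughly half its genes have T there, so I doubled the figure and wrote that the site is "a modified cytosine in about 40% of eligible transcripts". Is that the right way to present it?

Please hold that sentence, because the T-containing genes could be producing the whole signal. Their U20 probably carries acp3U, which AlkB does not remove and TGIRT often copies so that it reads as C. Doubling would then double an artefact.

Start with your AlkB library without bisulfite. Distinguish members by differences away from position 20, since that base is unreliable. Measure the C20 transcript share, f, instead of counting genes, and the frequency, e, of C calls among U20 reads. Compare the untreated library to see whether the mismatches resist AlkB. If members cannot be distinguished, inspect U20-only clusters.

Your retention is approximately f·m + (1−f)·e, with m the conversion-resistant fraction. If f were 0.5, an e of 0.4 would explain everything.

Keep an m5C call only if independently assigned C20 reads retain C, or retention clearly exceeds (1−f)·e, with good conversion nearby. Otherwise write: "The position 20 signal probably arises from misreading of a modified uridine and was not scored as m5C." Confirming acp3U would require a method such as mass spectrometry.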